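## More livers are dark after two days of fasting

In zebrafish larvae fed 4% cholesterol for about a week, nearly all livers look dark under transmitted light after a 48-hour fast. Equally fasted larvae on control food stay clear. Scoring a day earlier, whether after a meal or a 24-hour fast, still separates the diets, but roughly a quarter to a third of cholesterol-fed larvae have clear livers.

Fasting is the likely reason for the gain, although the extra day of age could also explain it. Either way, the longer schedule yields more dark livers.

## Feeding, fasting and imaging

Give food containing 4% added cholesterol by weight twice daily from 6 to 13 days post fertilization (dpf). Give siblings identically prepared food without added cholesterol. Fast both groups for 48 hours after the last meal, and score at 15 dpf. Raising the dose is no substitute, since even 8% leaves about a third of livers clear in fed larvae.

One workable way to measure opacity is to image under transmitted light with fixed exposure and white balance, then normalize the liver's mean gray value to that of adjacent muscle.

## Lipid staining and adult fish

The larval pattern holds across several stocks within one laboratory. Cholesterol-fed larvae accumulate liver lipid, and light scattering by the droplets is the likely reason their livers look dark. Whether the second day of fasting adds lipid is unproven. After a 24-hour fast, Oil Red O already stains about nine in ten cholesterol-fed livers, and staining is stronger than in controls, so that fast is workable for staining.

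Adults fed 4% cholesterol for two weeks and fasted for three days do not consistently develop fatty livers. At other ages or on other diets, confirm lipid by staining before relying on opacity.

## Confirming the schedule in your stock

Use a 48-hour fast by default when scoring opacity. To check a new stock, put one clutch through the schedule on both diets and score it blind at 15 dpf. If nearly all cholesterol-fed livers are dark and controls are clear, keep the 48-hour fast. If the diets do not separate this cleanly, check diet preparation and food intake, and confirm lipid with Oil Red O before scaling up.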